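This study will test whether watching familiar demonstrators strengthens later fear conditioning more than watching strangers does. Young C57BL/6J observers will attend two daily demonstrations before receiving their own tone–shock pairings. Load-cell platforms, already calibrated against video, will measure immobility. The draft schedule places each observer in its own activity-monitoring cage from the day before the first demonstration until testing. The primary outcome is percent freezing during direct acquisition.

We will drop the individual monitoring cages. A day of prior isolation, continued between sessions, weakens acquisition in these observers whichever instrument records it, and could obscure a familiarity effect. Statistical adjustment cannot recover that loss if every mouse was isolated. Observers will therefore live in established groups of about four, apart from demonstrators, and rejoin them overnight. Separation will cover only procedures and a roughly 15-minute pretest hold. We will compare conditions with cage as a random effect. Because the housing evidence is sparse, a pilot will test the housing-by-observation interaction.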